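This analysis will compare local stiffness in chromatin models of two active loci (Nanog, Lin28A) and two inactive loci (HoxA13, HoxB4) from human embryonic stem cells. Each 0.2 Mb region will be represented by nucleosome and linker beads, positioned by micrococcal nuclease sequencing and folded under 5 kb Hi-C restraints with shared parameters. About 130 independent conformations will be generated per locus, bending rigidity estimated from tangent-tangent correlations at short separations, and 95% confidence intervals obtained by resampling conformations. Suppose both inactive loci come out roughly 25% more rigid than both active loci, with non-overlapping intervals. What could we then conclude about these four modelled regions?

We could conclude that, in these models, the HoxA13 and HoxB4 regions are locally about a quarter stiffer than the Nanog and Lin28A regions, by more than conformational sampling would plausibly explain.

The conformations are independent, so resampling them is an appropriate way to estimate uncertainty at each locus. Although 130 is a modest sample, that is already reflected in the widths of the intervals, and non-overlap is a conservative criterion for a difference.

The chosen force parameters will influence absolute rigidity, but all four regions share them and are analysed in the same way. Nothing assigns extra stiffness to a locus for being inactive. The contrast must therefore arise from the inputs that differ, namely nucleosome positions and Hi-C restraints. Nucleosome spacing is the likelier contributor at short separations, since each 5 kb bin spans roughly 25 nucleosomes.

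We will report each rigidity with its interval and the separation range fitted, and state that the two modelled active regions bend more readily than the two inactive ones.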